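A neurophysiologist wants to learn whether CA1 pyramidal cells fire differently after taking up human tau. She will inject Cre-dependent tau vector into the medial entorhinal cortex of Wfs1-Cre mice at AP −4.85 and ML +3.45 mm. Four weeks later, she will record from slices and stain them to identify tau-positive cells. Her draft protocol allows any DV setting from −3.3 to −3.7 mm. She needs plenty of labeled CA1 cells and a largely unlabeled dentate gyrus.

She should fix the depth at DV −3.3 mm.

Question 1. Why is the driver insufficient?

Answer: Depth also determines the destination. Spread is CA1-selective at −3.3, while −3.7 labels the dentate and weakens labeling where she records.

Question 2. How should she handle injections that land too ventrally?

Answer: She should identify them from their center and ventral extent, without knowing the hippocampal results, and analyze them separately.

Question 3. Can she assume that −3.5 works?

Answer: No, the sparse evidence defines no cutoff. She should first trace axon endings with a Cre-dependent reporter.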